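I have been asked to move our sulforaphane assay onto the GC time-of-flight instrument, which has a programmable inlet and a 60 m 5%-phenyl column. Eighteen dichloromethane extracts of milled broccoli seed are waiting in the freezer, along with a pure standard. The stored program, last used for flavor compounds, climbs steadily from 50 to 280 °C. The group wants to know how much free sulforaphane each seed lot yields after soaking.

What does this job need? Heat turns sulforaphane into 3-butenyl isothiocyanate (3-BITC), which I could easily mistake for a seed constituent. My instinct is to inject cold, but that protects only the start of the journey. The compound then spends minutes in this long column, where the stored ramp could destroy much of it.

So the oven comes first, and it must stay at 150 °C until sulforaphane is out. The recipe for a 30 m × 0.25 mm × 0.25 µm column is helium at 1.5 mL/min, 60 °C for 1 minute, 10 °C/min to 150 °C, a 14-minute hold, then 20 °C/min to 280 °C for 10 minutes. Mine will need a considerably longer hold, which I will find with the standard.

I can run the inlet at 225 °C with a 20:1 split, which should cost under 1%, whereas splitless could cost a fifth. The transfer line can stay at 250–290 °C because passage through it is so brief.

Next I will acquire full spectra of the standard and follow m/z 113 from start to finish. A sharp, early 3-BITC peak points to the inlet, calling for more split or less heat. A broad hump with the same spectrum just before sulforaphane points to the column, calling for cooler elution. Looking only at the early peak would hide that loss.

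With the hump gone, I will calculate degradation as 100 × 3-BITC area / (3-BITC area + sulforaphane area), aiming below 1%. Then I will calibrate over the sample range against 2,6-dimethylphenyl isothiocyanate, establish this detector's quantitation limit and send weaker extracts for LC-MS/MS. My numbers will exclude glucoraphanin and protein-bound sulforaphane.

These settings are not fully validated, and column losses may differ between instruments. Before trusting anything quicker, I will compare its hump and internal standard response ratio with those from the 150 °C hold.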